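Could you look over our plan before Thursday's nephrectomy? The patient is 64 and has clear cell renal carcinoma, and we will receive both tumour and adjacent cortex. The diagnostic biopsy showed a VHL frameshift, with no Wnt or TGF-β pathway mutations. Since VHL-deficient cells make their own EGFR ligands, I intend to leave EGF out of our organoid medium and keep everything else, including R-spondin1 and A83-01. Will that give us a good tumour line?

Reverse those choices. Keep EGF at 50 ng/mL, and omit R-spondin1 and A83-01 from the first plating. Mutations are a poor guide here, because most of these tumours need added EGF despite VHL loss. They generally manage without the other two factors, which help stray normal epithelium take over.

To confirm this, plate tumour and cortex in complete medium and in versions lacking one factor each. After two weeks, divide each organoid count by that tissue's complete-medium count. Drop factors whose removal leaves the tumour near one but lowers the cortex.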